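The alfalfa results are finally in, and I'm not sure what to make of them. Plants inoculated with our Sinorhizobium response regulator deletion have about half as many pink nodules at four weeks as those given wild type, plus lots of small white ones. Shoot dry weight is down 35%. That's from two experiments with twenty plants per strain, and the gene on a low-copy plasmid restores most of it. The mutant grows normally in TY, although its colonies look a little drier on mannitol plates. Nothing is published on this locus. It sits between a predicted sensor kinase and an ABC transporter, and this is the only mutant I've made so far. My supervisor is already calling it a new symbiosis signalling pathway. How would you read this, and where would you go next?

The phenotype looks real, but my first guess is an exopolysaccharide or envelope defect. Drier colonies and small white nodules suggest reduced succinoglycan, which alfalfa needs for efficient infection. You can say that losing the regulator impairs symbiosis, but a new pathway needs more evidence.

I'd work in this order:

1. Compare wild type, mutant and complemented strain under UV on LB with 0.02% Calcofluor, ideally alongside an exoY mutant. Dim colonies indicate less succinoglycan. Follow up with an anthrone assay and exoY expression.
2. Check deoxycholate and SDS sensitivity, and run an LPS gel if either changes, since envelope defects can also impair infection.
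3. Inoculate with fluorescent strains, score infection threads at 7 to 10 days, and section white nodules later. Aborted threads and empty nodules fit a succinoglycan defect, while infected cells point to trouble with bacteroid development or fixation.
4. Make in-frame deletions of the kinase and transporter, and measure transporter expression in your mutant. Complementation argues against polarity, but the transporter could be a target. Also delete the kinase and regulator together, since a kinase left alone might cause the defect by phosphorylating other regulators, which complementation would rescue too. If the double nodulates as well as wild type, the pair is dispensable under your conditions.

If succinoglycan is low, test whether restoring production rescues nodulation. If the surface looks normal, move to RNA-seq for targets, including the double. A defect in the double that restoring both genes rescues, and failure to complement with a nonphosphorylatable regulator, would strengthen your supervisor's case.

The incomplete rescue may just be plasmid loss, so check bacteria from crushed nodules for the marker.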